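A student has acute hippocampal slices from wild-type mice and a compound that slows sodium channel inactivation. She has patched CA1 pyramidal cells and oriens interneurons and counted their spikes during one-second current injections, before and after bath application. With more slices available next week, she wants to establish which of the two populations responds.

**1. Can her spike counts settle the matter?**

Unchanged counts would not rule out a response. Current delivered at the soma probably bypasses the dendritic amplification of synaptic input. A synaptic potential that fires the cell half the time is a more sensitive probe, because a few millivolts can convert failures into spikes.

**2. What should she do next week?**

She should record in whole-cell current clamp near −60 mV, with no more than 50 pA of holding current and no synaptic blockers. Schaffer collateral shocks will excite pyramidal cells directly and oriens interneurons through them. Angled parasagittal slices help preserve those connections, and alveus shocks bypass the relay.

For each cell, she should find an intensity giving four to six spikes from ten shocks at 1 Hz, add the compound, and repeat at exactly that intensity. The change in spike probability is her main result.

She should then restore 50% firing and divide the new intensity by the original. A ratio below one means greater excitability. At this matched probability she can compare thresholds, taken where dV/dt reaches 10 mV/ms, and cross-check with 10 ms somatic pulses at rheobase. Time-matched vehicle recordings will show drift, while the fiber volley and field EPSP slope will show changes in input.

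**3. What should she expect, and what can she conclude?**

With an activator like Hm1a, probability should rise in both populations despite intact inhibition, so pyramidal cells are no negative control. That expectation rests on 50 nM Hm1a in juvenile mouse CA1 and is untested at high stimulation frequencies. A response does not measure NaV1.1 abundance. Ten trials per condition support only group conclusions, since one cell's change has a standard error of about 0.22.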